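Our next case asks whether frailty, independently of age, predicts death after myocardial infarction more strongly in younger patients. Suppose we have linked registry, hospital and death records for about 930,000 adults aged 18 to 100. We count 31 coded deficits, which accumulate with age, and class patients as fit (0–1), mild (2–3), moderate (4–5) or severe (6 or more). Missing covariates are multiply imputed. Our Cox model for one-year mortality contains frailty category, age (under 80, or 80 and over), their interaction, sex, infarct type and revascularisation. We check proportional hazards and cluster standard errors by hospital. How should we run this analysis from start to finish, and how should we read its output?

Let's draw our two age boxes and see who lands in each. One spans 18 to 79, while the other spans only 80 to 100. Deficits accumulate with age, so in the first box our severely frail patients might average 72 and our fit patients 60. In the second, we might have 86 against 84. Our model treats everyone within a box as equally old, so frailty also carries the leftover age effect.

How much does that matter? If mortality roughly doubles per decade, those illustrative gaps inflate the frailty hazard ratio about 2.3-fold in the younger group and 1.15-fold in the older. We could get a twofold interaction with no true difference, and neither clustering nor proportional hazards checks would expose it. Banding frailty loses detail too, but probably matters less.

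As written, we will probably see a stronger association in younger patients, but cannot call it independent of age. We should model continuous age with a spline, interact it with frailty, and check the result using the continuous deficit count. We then impute compatibly with that model, including death and cumulative hazard, fit with hospital clustering, check proportionality and pool. Finally, we report frailty hazard ratios and absolute one-year risks at specific ages, trusting only the interaction that survives.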